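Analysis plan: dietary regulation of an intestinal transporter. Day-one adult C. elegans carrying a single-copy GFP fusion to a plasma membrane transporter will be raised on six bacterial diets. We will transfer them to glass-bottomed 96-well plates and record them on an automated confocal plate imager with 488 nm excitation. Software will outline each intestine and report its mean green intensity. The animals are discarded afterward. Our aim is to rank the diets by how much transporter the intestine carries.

A ranking taken straight from live worms would count gut granule autofluorescence as transporter. We will therefore dip worms in 95°C water, without fixatives or levamisole, and cool them promptly, piloting exposures from a few seconds to a minute. This nearly eliminates granule fluorescence, while membrane-anchored GFP generally keeps its brightness and position. Because supporting evidence is limited, each diet will include live and heated worms, tagged and untagged, imaged identically. Untagged intestines must approach background, and granule-free membranes must retain their signal. Heat rounds the lumen, so rankings also need checking against live membrane measurements.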